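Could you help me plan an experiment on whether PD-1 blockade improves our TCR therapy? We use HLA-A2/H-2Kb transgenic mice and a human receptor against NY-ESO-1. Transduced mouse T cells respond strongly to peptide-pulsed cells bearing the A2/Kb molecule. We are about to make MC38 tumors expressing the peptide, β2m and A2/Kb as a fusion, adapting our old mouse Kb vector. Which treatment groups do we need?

Settle the fusion first, because blockade cannot strengthen a response to a target the TCR never sees. Your old vector probably contains mouse β2m with Y84A or a disulfide trap. Carried into A2/Kb, either combination can abolish recognition.

1. Encode the human β2m leader, epitope, 15-residue cysteine-free glycine-serine linker, mature human β2m, 20-residue glycine-serine linker and anchored A2/Kb. Keep Y84 and add H74L, using mature numbering. This is the best-supported start, but evidence is sparse and the responsible change is unidentified.
2. Make an irrelevant-epitope counterpart and stain both lines for human β2m.
3. Require epitope-specific killing and cytokine release, testing undiluted supernatant too. If only pulsed targets work, vary β2m species and groove residues independently.
4. Check that engineered tumors grow like parental MC38 in your mice.
5. Randomize mice to specific or nearly nonbinding TCR cells, each with anti-PD-1 or isotype antibody.

Compare tumor growth between the two specific-TCR groups. The other two show how much blockade achieves without an effective transferred receptor.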